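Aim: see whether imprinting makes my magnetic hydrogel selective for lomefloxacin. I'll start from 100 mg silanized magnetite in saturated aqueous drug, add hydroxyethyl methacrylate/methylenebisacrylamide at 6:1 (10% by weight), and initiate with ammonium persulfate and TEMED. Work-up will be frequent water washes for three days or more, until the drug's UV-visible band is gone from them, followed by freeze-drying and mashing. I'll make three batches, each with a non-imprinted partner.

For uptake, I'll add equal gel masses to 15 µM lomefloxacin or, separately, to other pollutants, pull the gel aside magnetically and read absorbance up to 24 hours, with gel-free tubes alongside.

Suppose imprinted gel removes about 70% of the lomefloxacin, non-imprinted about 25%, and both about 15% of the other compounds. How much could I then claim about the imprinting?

Only the imprinted gel has contained drug, so residual template is an error that cannot cancel against its partner. Clean washings show that release is slow, and freeze-drying and mashing could expose more trapped drug. However, leakage would raise the supernatant absorbance, and occupied sites would reduce binding. Both would understate lomefloxacin uptake by the imprinted gel. Leakage could also hide some uptake of other pollutants where their spectra overlap, but it would have to offset it rather closely to leave every compound matching the non-imprinted value. Imprinted gel in drug-free water would measure this directly.

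The drug could also alter polymerization, leaving a more porous gel or more accessible magnetite. A general increase in surface area should increase uptake of the other compounds too, yet both gels remove 15%. Extra exposed iron oxide could favour a chelating fluoroquinolone, but it would need to explain a large difference despite identical silanized starting material. At equal mass and volume, the bound-to-free ratios are 70/30 and 25/75, about sevenfold apart. Ordinary differences in swelling or magnetite content are unlikely to reach that. Losses to light or tube walls are covered by the gel-free tubes.

The result would therefore support the claim that templating creates preferential lomefloxacin uptake, with an apparent imprinting factor of about seven by distribution coefficient, or 2.8 by percentage removed, at 15 µM. The imprinted gel's preference over the other compounds would be about thirteenfold, against about twofold without imprinting. That claim applies to the pollutants tested separately. Shape-specific cavities, discrimination from other fluoroquinolones and performance in mixtures would need analogue and competition experiments.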